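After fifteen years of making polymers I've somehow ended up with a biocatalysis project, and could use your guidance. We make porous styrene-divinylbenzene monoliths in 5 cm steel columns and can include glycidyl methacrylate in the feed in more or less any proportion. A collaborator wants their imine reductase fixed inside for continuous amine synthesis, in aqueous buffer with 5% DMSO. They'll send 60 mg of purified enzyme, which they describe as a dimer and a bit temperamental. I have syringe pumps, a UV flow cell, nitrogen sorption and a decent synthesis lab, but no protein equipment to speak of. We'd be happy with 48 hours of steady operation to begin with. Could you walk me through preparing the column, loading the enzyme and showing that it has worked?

I'd couple the enzyme directly to epoxides on a GMA-rich monolith, minimising styrene because hydrophobic surfaces can unfold proteins. Keeping epoxides sparse to spare a delicate enzyme can backfire here, as exposed backbone probably does more harm than extra bonds. The best ratio is uncertain, so compare two at equal enzyme loading if you can. Start with 60:40 GMA to DVB, or swap DVB for the gentler ethylene dimethacrylate. Use 60% porogen (cyclohexanol/dodecanol) and 1% AIBN on monomer at 60 °C for 24 hours, aiming for pores around 1 µm. Make several columns, wash with THF, methanol and water, and check back pressure.

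Ask your collaborator for 5 mg aliquots in phosphate without Tris or other amines, their assay conditions, and whether the enzyme is His-tagged. You'll also need its cofactor, usually NADPH. Store aliquots frozen, thaw on ice and never vortex.

First confirm that a little enzyme stays active overnight in 0.5 M potassium phosphate, pH 7.5 to 8, following NADPH consumption at 340 nm with substrate. Then pass 5 mg at 1 mg/mL in that buffer slowly back and forth through the column overnight at about 20 °C. Wash with 50 mM phosphate and calculate loading by difference at 280 nm, including the washes. Cap remaining epoxides with 1 M glycine, pH 8, overnight, then rinse. Never let the column dry.

To test it, feed 5 mM substrate and 0.3 mM NADPH in your DMSO buffer at 25 °C. Absorbance at 340 nm should fall relative to both an enzyme-free column and a substrate-free feed. Confirm the amine by GC or NMR.

For the 48 hours, regenerate the cofactor with glucose dehydrogenase and two to four equivalents of glucose in 100 mM buffer, renewing the feed twice daily. Start at ten minutes' residence and adjust to about 50% conversion, since full conversion hides deactivation. Follow product in collected fractions, because recycling masks the UV signal.

If protein binds but is inactive, load a spare column whose epoxides you have first hydrolysed to diols. Strong binding there suggests the backbone needs masking, with more GMA or a hydrophilic coating such as polyethyleneimine. Otherwise, switch to His-tag capture on a monolith treated with iminodiacetate and nickel. If activity fades steadily, the dimer may be separating, and a polyethyleneimine coating over the bound enzyme often helps.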